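When reverse transcription droplet digital PCR (RT-ddPCR) detects several regions of one RNA, the workflow itself can make intact molecules look fragmented. The usual analysis treats regions sharing a droplet as linked, so missed or separated regions are misread as shorter RNA.

Two-step RT-ddPCR, which partitions cDNA made in a tube, can undercount intact 9 kb RNA by half or more when primed with random hexamers or oligo(dT). One-step, which reverse transcribes inside droplets, can miss regions in four-region assays, according to practical experience with Bio-Rad's kit. One untested explanation is incomplete reverse transcription inside droplets, but the one-step mix may instead support competing PCRs poorly.

For two-region integrity assays on purified synthetic RNA, start with one-step, using Poisson correction for chance droplet sharing. It can nearly match electrophoresis even at about 9 kb.

For overlapping cellular transcripts spanning up to about 3 kb, use the following two-step recipe. It preserves enough linkage to distinguish them, although it is not backed by a side-by-side comparison.

Use DNase-treated RNA with an integrity number above 9, because degradation shifts counts from long to short forms. Reverse transcribe 500 ng with SuperScript IV and one gene-specific primer downstream of all target regions. Avoid random hexamers. Dilute the cDNA until fewer than 20% of droplets contain any target. Per 20 µL, use 5 µL diluted cDNA, 5 µL 4× ddPCR Multiplex Supermix, 1.8 µM primers (presumably per pair) and 0.27 µL of 300 mM DTT. For each dye, use one probe at 250 nM and the other at 500 nM.

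Results differ between labs for unknown reasons, so check either workflow. Run replicates of synthetic RNA carrying your regions at their real spacing, well below 20% positive droplets, with a no-reverse-transcriptase control. Choose a nearly intact standard, because fragments lacking the priming site go uncounted and can mask losses. If the Poisson-corrected intact fraction matches electrophoresis, keep your workflow. If it is far lower, recheck the standard, since electrophoresis can miss damaged ends, then change workflow or priming and retest. This detects lost linkage without identifying its cause.

The two-step recipe is established on Bio-Rad instruments for one transcript family in cultured liver cells and liver tissue. Its full-length yield is unknown, and incomplete cDNAs could mimic middle-length transcripts.

If you only count individual short amplicons, keep ordinary one-step or random-hexamer workflows. If you need linkage, validate your workflow before treating partial patterns as real short RNAs.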